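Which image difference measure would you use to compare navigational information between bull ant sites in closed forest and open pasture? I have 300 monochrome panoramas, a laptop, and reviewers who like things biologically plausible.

I'd use root mean square pixel difference on low-resolution, contrast-normalised panoramas. It is the standard in ant navigation work, needs only retinotopic comparisons, and will run in minutes on your laptop.

Level the images, mask the equipment and sun, then blur and downsample to about 2° per pixel. Normalise each to zero mean and unit variance so that forest shade doesn't masquerade as a difference in information. Repeat at 1° and 5° to check that your conclusion holds.

Compute rotational difference functions against each site's reference view. Report the depth of the minimum and, if you have displaced views, heading error against distance. The latter matters because nearby trunks can give a deep minimum that disappears over a short distance. Treat sites as your replicates.

Bright sky may give nearby silhouettes extra weight, so check that your habitat ranking survives setting sky pixels to zero before normalising.

If sunflecks or clouds dominate, use binary sky and ground images, which approximate the skyline contrast available to ants. Mean absolute difference is a simpler option for a few bright outliers. A mushroom body model is worth adding only if your question concerns remembering whole routes.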